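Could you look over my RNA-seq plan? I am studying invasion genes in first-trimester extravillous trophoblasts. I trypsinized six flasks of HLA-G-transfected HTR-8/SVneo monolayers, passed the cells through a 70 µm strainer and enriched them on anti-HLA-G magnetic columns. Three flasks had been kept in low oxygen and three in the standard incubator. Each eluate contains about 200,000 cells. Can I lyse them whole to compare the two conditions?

A hasty interpretation might blame any hormone transcripts on syncytial contamination, which would be wrong here. That problem arises with digested villi, whose syncytial covering breaks into multinucleated, weakly HLA-G-positive pieces that follow extravillous trophoblasts through selection and need removing by size. Your starting material is a mononucleated cell line, so there is no villous covering to break up.

Go ahead with the whole eluates. Pellet the cells, wash them in cold PBS and lyse them promptly, handling both conditions alike. Picking by size would only cost you cells and time.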